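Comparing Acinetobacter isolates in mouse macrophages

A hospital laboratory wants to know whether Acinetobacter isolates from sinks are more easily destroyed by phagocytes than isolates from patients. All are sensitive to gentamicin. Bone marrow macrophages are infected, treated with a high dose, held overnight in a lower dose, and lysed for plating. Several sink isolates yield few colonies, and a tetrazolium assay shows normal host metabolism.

The customary reading equates missing colonies with macrophage killing, but it also counts bacteria that emerged alive and met the antibiotic. Normal metabolism across a well does not exclude ejection from individual dying cells.

To distinguish these fates, give emerging bacteria a brief chance to survive. About two hours before harvest, wash at least twice, plate the final wash as a carryover control, and supply drug-free medium. Then plate all of the supernatant and, separately, the lysate. Rank isolates by lysate count relative to the baseline taken after high-dose treatment. Alongside, report release as supernatant colonies divided by supernatant plus lysate colonies. An isolate with low retention and high release cannot be classed as easily destroyed. Repeat at several times, because each interval misses earlier departures.

The interval must end before released bacteria multiply, and this timing is poorly established. Check each isolate in the assay medium by microscopy or serial plating of macrophage-free supernatant, since optical density can overlook early divisions. Shorten it if necessary. Twenty minutes can suffice for Acinetobacter, provided detection is confirmed locally.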